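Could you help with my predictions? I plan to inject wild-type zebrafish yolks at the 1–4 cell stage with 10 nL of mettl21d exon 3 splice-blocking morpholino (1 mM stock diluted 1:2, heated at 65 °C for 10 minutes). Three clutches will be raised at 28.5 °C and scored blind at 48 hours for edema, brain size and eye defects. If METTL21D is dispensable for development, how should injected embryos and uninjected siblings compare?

Your prediction depends on what the injection does apart from blocking splicing, so it helps to convert it to a dose. A twofold dilution gives 0.5 mM, and 10 nL of that contains 5 pmol. At roughly 8,400 g/mol for a typical 25-mer, that is about 42 ng per embryo, or 28 ng if you mean one part stock to two parts diluent. Usual doses are around 1 to 5 ng.

At your dose, effects unrelated to the target are likely. Morpholinos can bind partly matched RNAs and activate p53, causing cell death especially in the developing nervous system. The typical results are small brains, small eyes, edema and delay, which overlap with everything you are scoring. Toxicity varies with sequence, but it is often troublesome at a quarter of this dose.

The volume adds a smaller risk, since 10 nL is several times the usual 1 to 2 nL and can injure the yolk or disturb early development. Uninjected siblings experience neither the needle nor the oligo, so they control for neither effect. Heating to 65 °C is harmless, as morpholinos tolerate it and it helps dissolve aggregates.

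Even if METTL21D is dispensable, I would expect the injected embryos to show more edema, smaller brains and more eye defects than their siblings at 48 hours, probably with some deaths. That difference could recur in all three clutches without telling you anything about the gene. Titrate about 1 to 6 ng in 1 to 2 nL, choose the lowest dose that disrupts splicing by RT-PCR, and include a dose-matched mismatch control. Test any remaining phenotype by mRNA rescue and in a p53-deficient background. The strongest check is a mettl21d null mutant: defects that the morpholino still produces in embryos lacking its target are off-target.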